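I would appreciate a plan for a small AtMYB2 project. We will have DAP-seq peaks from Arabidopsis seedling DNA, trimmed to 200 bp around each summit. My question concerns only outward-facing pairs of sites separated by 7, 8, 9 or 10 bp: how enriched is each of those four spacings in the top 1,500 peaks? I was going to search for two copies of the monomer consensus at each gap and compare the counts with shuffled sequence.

Your search suits this question. Paired consensus strings fail for AtMYB2 when the copies face outward only 0–1 bp apart, because one half then prefers different bases and needs a full-length learned matrix. At your gaps of 7–10 bp, both halves are almost the same as the monomer, so strings describe the sites well and you have no need for SELEX.

1. Fix the consensus, including any degenerate positions, before looking at the counts. Record which end you regard as facing outward and which bases bound the gap, since trimming a motif differently changes the apparent spacing.

2. Write four patterns, each combining the consensus and its reverse complement in everted order, with 7, 8, 9 or 10 unspecified bases between them.

3. Remove duplicate or overlapping windows, then search the peaks with each pattern. Count each genomic site once. These patterns read the same on both strands, so a two-strand search would otherwise double your totals.

4. Shuffle each peak while preserving its dinucleotide composition, and run the identical search. Repeat this 1,000 times to get a background distribution for every gap.

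5. Calculate enrichment as the real count divided by the mean shuffled count. Give the raw count and the fraction of peaks containing a site as well, because a large ratio can rest on few matches.

6. Resample the peaks with replacement to put intervals on the four ratios and on their differences. Call one gap preferred only when its lead is clear of that uncertainty.

7. Plot the positions of the sites relative to the summits. Sites that drive binding should tend to lie near the center.

Go ahead with consensus counting, and report the four enrichments with their intervals as a description of everted sites at 7–10 bp.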